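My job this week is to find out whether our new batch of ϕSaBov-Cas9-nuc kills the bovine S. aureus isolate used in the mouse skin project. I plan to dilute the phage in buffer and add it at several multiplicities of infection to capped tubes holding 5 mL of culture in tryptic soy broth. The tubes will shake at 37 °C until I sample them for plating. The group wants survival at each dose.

Is buffer an acceptable vehicle? I ask because this phage gives no detectable reduction when sprayed onto mouse skin in plain liquid, even at an MOI of 500, while the same dose swabbed on in hydrogel brings counts down. The suspected cause is that the surface dries and the bacteria then can't make enough Cas9 and guide RNA to die.

My cells, though, will sit in 5 mL of broth from the moment they meet the phage until I plate them. They have water and nutrients throughout, and shaking keeps them mixed with the particles. These are the conditions in which the phage is known to kill, so gel has nothing to fix.

What I do need is a starting count, a current titer for the batch, and non-targeting phage at each matching MOI. I'll add equal volumes to all tubes, sample them at the same times, and divide the targeting-phage CFU by the control CFU to get survival. I'm going ahead with the phage in buffer.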